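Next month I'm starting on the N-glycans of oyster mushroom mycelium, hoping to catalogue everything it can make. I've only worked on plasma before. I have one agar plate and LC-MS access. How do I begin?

Start by subculturing onto several malt extract plates at 25 °C and saving slants at 4 °C. One culture shows only what the fungus makes under those conditions, so get one sample working, then diversify.

- Grow mycelium in liquid for 7 to 14 days, wash well, freeze-dry and grind. Process uninoculated medium too, since yeast and malt extracts contribute glycans.
- Extract about 50 mg with hot SDS and DTT, precipitate the protein and digest around 200 µg with trypsin. Clean up on C18 to remove wall sugars, then heat to inactivate the trypsin.
- Release with PNGase F overnight at 37 °C, trying PNGase A on a second aliquot in case of core α1,3-fucose. Include RNase B as a control.
- Use your plasma labelling method with HILIC-MS/MS, or porous graphitic carbon for difficult isomers. Expect mainly oligomannose, and replace your plasma search library. Check assignments with α-mannosidase, because mass cannot distinguish hexoses.

Next, compare triplicates in rich and minimal media, on glucose and straw or sawdust, and at early and late harvests. Keep the rich medium despite its background, since minimal medium can leave larger N-glycans undetectable in Aspergillus fumigatus, though your mushroom may differ. Analyse secreted proteins too, and include fruiting bodies if your scope extends beyond mycelium. Stop when new conditions add no structures, and report the catalogue as the glycans observed under those conditions.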